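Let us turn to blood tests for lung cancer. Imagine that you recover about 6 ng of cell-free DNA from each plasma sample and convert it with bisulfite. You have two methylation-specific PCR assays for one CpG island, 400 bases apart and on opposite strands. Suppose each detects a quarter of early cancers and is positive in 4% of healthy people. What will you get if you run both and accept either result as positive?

Most of you will say a quarter, because methylation usually covers an island. But think about what is in the tube. Plasma fragments are typically about 170 bases long, so these targets lie on separate pieces, and conversion makes the strands separate templates as well. With only a handful of tumor fragments present, one target can reach the reaction while the other is missing.

So begin as though the assays were independent. Both miss with probability 0.75 squared, which leaves about 44% detected. Then trim a little, because a tumor that sheds poorly handicaps both. Take the better single rate and add 0.7 of the gap to independence. Here, 25 plus 0.7 times 19 gives about 38%.

Now treat the healthy people the same way. Their 4% becomes nearly 7%, and you must decide whether the extra cancers justify that cost.

The factor 0.7 is borrowed from sparse evidence in urine, and pairs vary widely. Check it in real plasma by dividing the gain you observe by the gain that independence predicts. Where tumor DNA is plentiful, expect much more overlap.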